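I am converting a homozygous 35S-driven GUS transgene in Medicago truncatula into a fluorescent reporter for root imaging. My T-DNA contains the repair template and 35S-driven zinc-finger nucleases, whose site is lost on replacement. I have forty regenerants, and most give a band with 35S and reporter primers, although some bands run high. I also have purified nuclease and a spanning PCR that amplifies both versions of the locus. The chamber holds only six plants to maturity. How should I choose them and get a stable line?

Give your places first to junction-positive plants whose spanning product does not cut at all, even if their junction runs high.

The tempting choice is a half-cut plant with a perfect band. However, your nuclease cassette carries 35S, so donor molecules can recombine into that junction and integrate at random. The junction then really exists in the plant, and controls for PCR template switching will not expose it. Ectopic targeting and sectors that miss the germline can give the same picture. Loss of both sites probably indicates strong, early cutting, which sometimes replaces one allele while end joining mutates the other.

1. Map every primer against the complete T-DNA, including the nuclease cassette.
2. Digest each spanning product beside one from the starting line, which must cut completely. Score cut signal over total signal as roughly 0, 50, 75 or 100%.
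3. Note junction sizes, but keep the large ones. They can represent donor inserted into donor, but also true targeting with end joining on that side.
4. Fill the chamber with plants scoring 0% that have any junction. Use 50% plants for leftover places, and rank the rest last.
5. Self them and genotype about twelve seedlings each. A nonchimeric heterozygote yields at least one replacement homozygote with probability 1 − 0.75^n, which is 97% when n is twelve. Test more from suspected chimeras.
6. Find seedlings that are negative in a PCR specific to the original allele but keep the junction. Verify by size or sequencing that their spanning product is entirely donor-derived. A junction segregating independently of the target is elsewhere.
7. Examine both ends by DNA blotting and long-range PCR, since even a correct junction can belong to a one-sided event.

This order rests on very few confirmed events in another species, and end joining alone can destroy both sites. Use it to allocate space, and let your progeny tests show how well it holds in Medicago.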